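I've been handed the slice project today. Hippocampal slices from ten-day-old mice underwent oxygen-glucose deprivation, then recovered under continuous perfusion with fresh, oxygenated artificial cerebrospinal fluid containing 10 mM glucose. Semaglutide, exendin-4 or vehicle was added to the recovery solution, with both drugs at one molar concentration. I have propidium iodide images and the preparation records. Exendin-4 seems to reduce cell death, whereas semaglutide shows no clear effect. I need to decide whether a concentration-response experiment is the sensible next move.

This pattern would worry me in living pups. After hypoxia-ischaemia, semaglutide can cause prolonged hypoglycaemia at a dose where exendin-4 does not, which probably hides its protection. There I would measure blood glucose and retest at a lower dose with supplementation.

But these drugs were only ever applied to isolated tissue, and the perfusion holds glucose at 10 mM throughout treatment. There is no pancreas, liver or circulation through which either could reduce the supply. Glucose rescue arms would answer nothing, so I'll proceed with ordinary pharmacology.

1. I'll check the existing assay first. Untreated injured slices should show clearly more death than uninjured controls, with no image saturation and the same acquisition settings.
2. I'll trace each slice to its donor. Slices from one pup aren't independent, so I'll average within each animal and treatment or use a mixed model.
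3. I'll estimate the difference between the drugs directly, with a confidence interval. One reaching significance while the other misses it doesn't establish that they differ.
4. I'll verify stocks, storage and delivery. Peptides can stick to tubing, and semaglutide binds albumin strongly, so any albumin carrier could reduce its free concentration.
5. I'll run a log-spaced concentration series for each drug, with matched vehicle and each donor's slices spread across treatments. This matters most, because a single shared concentration cannot distinguish lower potency from lack of efficacy.
6. I'll set donor numbers from the observed variability and the smallest worthwhile effect, keep treatment timing fixed and analyse coded images.
7. If semaglutide's curve stays flat, I'll measure slice cAMP as an indirect check of receptor engagement.

The concentration-response experiment is the right next move. If delivery is sound and the intervals exclude a useful effect, I'll report that semaglutide did not protect under these slice conditions.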